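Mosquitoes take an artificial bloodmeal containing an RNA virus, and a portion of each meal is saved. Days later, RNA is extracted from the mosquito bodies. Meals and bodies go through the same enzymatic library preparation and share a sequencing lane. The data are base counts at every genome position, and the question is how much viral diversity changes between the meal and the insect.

Follow a guanine to the sequencer. In blood it may oxidize and then pair with adenine during reverse transcription. The resulting cDNA is read faithfully, so a false G>U can pass quality, mate-overlap and strand filters. At a consensus G site, therefore,

observed U frequency ≈ true frequency + shared error + d,

where d is that batch's damage. Since site diversity is approximately 1 − Σp² over allele frequencies p, a small d adds about 2d. Across thousands of G sites, this can multiply input diversity severalfold. Subtracting bodies from meals cancels shared error but leaves d, which mimics diversity lost.

Because d affects one substitution type, it can be detected. At matched depth, keeping rare calls, calculate all twelve rates in genome orientation, with G>U separate from C>A:

rate(X>Y) = Y bases at consensus X sites / total depth at those sites.

If spectra agree, proceed. If scattered, rare G>U is enriched only in meals, substitute an unaffected same-stock meal or the stock. Failing that, exclude G>U in the affected frequency range from meals and bodies alike. Oxidation is an inference from limited evidence, so report diversity with and without G>U.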